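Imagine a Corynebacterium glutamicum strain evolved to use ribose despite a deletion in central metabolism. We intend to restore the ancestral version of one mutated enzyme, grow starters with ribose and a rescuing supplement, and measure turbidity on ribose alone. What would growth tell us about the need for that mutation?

A culture can turn turbid because ordinary revertants grow or because rare suppressor mutants do.

1. Let an inoculum contain N cells, of which a fraction f are suppressors. With random sampling, the chance of transferring at least one is P = 1 − exp(−Nf).
2. Assume that ribose gives suppressors a growth-rate advantage s even with the supplement present. This is the unproven step. While they remain rare, a starter grown for time t raises their frequency from f₀ to about f₀ exp(st).
3. Washing leaves f unchanged, so it cannot lower P. Removing the advantage can, which means replacing ribose with a substrate feeding the same side of the block.

Such a replacement prevents escape in serA revertants of one glycerol-evolved E. coli Δeno background. For Corynebacterium, check by dividing revertant and parent colonies between both starter media, then plating known numbers of washed cells on ribose alone and on permissive agar.

Adopt the replacement if it abolishes early revertant colonies while preserving viability and good parental growth, and sequence the complete restored gene before interpreting any revertant growth.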